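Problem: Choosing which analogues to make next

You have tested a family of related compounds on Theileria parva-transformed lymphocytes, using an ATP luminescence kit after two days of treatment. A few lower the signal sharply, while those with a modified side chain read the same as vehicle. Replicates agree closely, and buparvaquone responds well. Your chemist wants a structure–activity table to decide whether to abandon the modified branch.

The usual approach is to rank analogues by ATP loss and mark the flat ones inactive, but that signal comes overwhelmingly from the lymphocytes. They can keep multiplying for days after a fall in parasite load comparable to that caused by buparvaquone. You could abandon your best branch and pursue one that merely poisons the host. Close replicates and a working reference drug do not exclude this.

Solution: Hold the decision until the table rests on parasite counts.

1. Retest every analogue at 10 µM for 48 hours, beside vehicle and 50 ng/mL buparvaquone.
2. Stain with DAPI and an H3K18me1 antibody. Record host numbers, and count parasite nuclei in 50 or more cells per condition in three experiments.
3. Rank by 1 − (treated nuclei per cell / vehicle nuclei per cell), accepting reductions beyond three standard deviations of vehicle.
4. Where host numbers also fall, check toxicity on uninfected cells.
5. Confirm the leaders at lower doses and in another infected line.

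Meanwhile, enter the modified analogues as "host ATP unchanged; antiparasitic activity not determined."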